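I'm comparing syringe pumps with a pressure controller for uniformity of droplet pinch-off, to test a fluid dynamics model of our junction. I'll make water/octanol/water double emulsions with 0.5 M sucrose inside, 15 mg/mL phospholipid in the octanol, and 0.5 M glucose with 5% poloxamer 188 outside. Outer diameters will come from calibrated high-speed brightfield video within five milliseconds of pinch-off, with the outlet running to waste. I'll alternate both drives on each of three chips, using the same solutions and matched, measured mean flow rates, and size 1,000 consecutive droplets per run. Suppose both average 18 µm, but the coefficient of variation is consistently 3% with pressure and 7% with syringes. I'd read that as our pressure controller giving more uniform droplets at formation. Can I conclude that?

What your video records is the outer outline of each droplet just after it detaches, so let's see whether anything besides size could broaden that measurement for one drive. Your standard deviations are about 0.54 and 1.26 µm, which means an artefact would need to add roughly 1.1 µm of independent scatter to the syringe runs alone. Pixelation, blur and edge finding all matter at 18 µm, but with the same solutions, mean size and mean flows, they should affect both drives alike. Shared noise would actually shrink the contrast.

Could you be catching droplets while they're still stretched? Taking octanol's viscosity as about 7 mPa·s, a 9 µm radius and a tension as low as 1 mN/m, I get a relaxation time near 0.06 milliseconds. That's a small part of your window, and it applies to both drives. Osmotic swelling and octanol dissolution are too slow to change the diameter appreciably in five milliseconds, and later dewetting or bursting happens after you've measured. The outline won't reveal how the volume divides between core and shell, but you don't need that to compare overall size.

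Then there's sampling. A thousand consecutive droplets may span only a second or so, which could miss slow drift or part of a pump cycle, so these figures describe uniformity over that window. A lucky stretch could flatter one run, but it wouldn't keep favouring pressure as you alternate drives on three chips. That alternation also deals with chip geometry and gradual fouling. And if the syringes deliver fluctuating flow around the matched mean, that's the very effect you're testing.

So yes, with those results you can conclude that your pressure controller gives more uniform outer diameters at formation than your syringe pumps under these conditions. I'd run it as planned.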